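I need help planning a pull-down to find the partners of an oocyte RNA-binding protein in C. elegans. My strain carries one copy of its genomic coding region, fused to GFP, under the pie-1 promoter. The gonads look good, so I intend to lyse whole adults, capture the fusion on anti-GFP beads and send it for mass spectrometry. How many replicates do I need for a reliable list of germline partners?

Plan on at least three, but first establish where your bait is made. Your construct retains native introns, which may add intestinal expression despite the promoter, possibly through GATA-factor sites. Gut partners would then recur in every replicate.

Image whole adults at long exposure and subtract the mean gut intensity of age-matched untagged worms imaged identically. Treat a GFP-specific excess beyond control variation as probably real, especially if another insertion shares it. If you find one, rebuild from cDNA with synthetic introns and verify that the extra signal is gone before making lysates.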